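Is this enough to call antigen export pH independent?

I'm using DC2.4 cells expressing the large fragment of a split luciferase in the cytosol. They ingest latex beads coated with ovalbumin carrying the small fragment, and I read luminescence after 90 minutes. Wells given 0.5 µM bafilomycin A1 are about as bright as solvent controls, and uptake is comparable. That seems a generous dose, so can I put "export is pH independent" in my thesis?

Best answer: Equally bright wells can arise when bafilomycin weakens acidification but leaves enough to trigger export. That can happen in dendritic cells even at your dose. For now, write, "Export was not detectably reduced, suggesting that strong acidification is unnecessary, although a need for mild acidity remains possible."

Labs disagree about this, so test your DC2.4 cells. Track ovalbumin-coated pHrodo beads of the same type over the full 90 minutes, with untreated controls. Mark external beads with antibody on ice, gate them out and read live cells immediately while cold. Work out (bafilomycin − time zero)/(solvent − time zero) to estimate how much response remains. Getting a pH requires ionophores and calibration buffers.

Next, run export with solvent, bafilomycin and ammonium chloride side by side. Use the least base that holds pHrodo flat, never wash it out, and check that it doesn't dim the luciferase. Titrate tagged cargo at constant total protein to learn what decrease is visible.

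Your claim stands, within that sensitivity, if export survives both with neutralisation verified. If only ammonium chloride stops it, mild acidity may be involved, but so may swelling or rerouted traffic.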